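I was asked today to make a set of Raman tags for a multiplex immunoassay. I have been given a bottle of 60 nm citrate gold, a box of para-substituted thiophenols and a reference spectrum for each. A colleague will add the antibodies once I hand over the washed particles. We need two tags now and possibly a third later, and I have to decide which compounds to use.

I am tempted to start by overlaying spectra, but first the particles have to survive until the antibody arrives. Only charge keeps them apart, and my thiol will strip off citrate that supplies it. Would a polar group help? No, because hydroxy and amino coatings precipitate this gold, and methoxy loses most of it on spinning. What protects the charge is electron withdrawal, possibly because a more acidic thiol binds more as thiolate, though that is unproven.

So I will sort the box by Hammett σp. Nitro at 0.78, cyano at 0.66 and trifluoromethyl at 0.54 make my shortlist. Chloro at 0.23 is a reserve. Methyl at −0.17 is too near the edge for comfort, and anything below about −0.2 stays in the box.

Now the spectra become useful. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ give me my pair. Before promising trifluoromethyl as the third, I need single-tag spectra to check its overlap with nitro.

I will make each batch fresh, bringing 1 mL of colloid, or 2.6 × 10¹⁰ particles, to 2 mM borate at pH 8.5. I will add 2 µL of 2 mM reporter in acetonitrile, along with dithiobis(succinimidyl propionate) if my colleague wants covalent coupling. After vortexing, the tubes rotate for five minutes at room temperature. Then I spin for ten minutes at around 5,500 rpm, allowing for our rotor, and take up each pellet in 1 mL of 2 mM borate.

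Only then can I judge them against uncoated gold handled the same way. I want red liquid, matching absorbance near 539 nm and a zeta potential as close as possible to the uncoated −50 mV or so. Violet liquid or black sediment means failure. Sizing could overlook settled clumps, and electron microscopy could show clumps made by drying.

The cutoff is thinly supported, so I will recheck if dose, pH or diameter changes.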